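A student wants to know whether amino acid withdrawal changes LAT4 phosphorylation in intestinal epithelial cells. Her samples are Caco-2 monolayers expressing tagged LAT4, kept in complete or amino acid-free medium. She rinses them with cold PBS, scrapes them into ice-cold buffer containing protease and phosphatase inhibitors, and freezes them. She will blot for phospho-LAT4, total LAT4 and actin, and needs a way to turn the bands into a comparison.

Each band arises from antibody binding to protein that survived preparation. Let L be the amount loaded, T the LAT4 abundance, s the fraction still intact, and p the fraction phosphorylated. Within the linear range, the total band is proportional to LTs, the phospho band to LTsp, and actin to L. It follows that (phospho-LAT4/actin)/(total LAT4/actin) is proportional to p, provided both forms survive equally and enough remains to measure.

That condition can fail in mucosa scraped from an animal's intestine. Ruptured cells probably meet mucus and digestive proteases, driving s so low that no ratio helps. Such tissue needs washing and cold EDTA release of intact villi before lysis.

These cells, however, grew in a dish, with no gut contents or pancreatic enzymes for a scraper to mix in. Their own proteases are the ordinary concern that cold and inhibitors address.

She should therefore keep scraping, load equal protein, and calculate the ratio from unsaturated bands. Dividing each value by the complete-medium mean gives the relative change across independent cultures.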